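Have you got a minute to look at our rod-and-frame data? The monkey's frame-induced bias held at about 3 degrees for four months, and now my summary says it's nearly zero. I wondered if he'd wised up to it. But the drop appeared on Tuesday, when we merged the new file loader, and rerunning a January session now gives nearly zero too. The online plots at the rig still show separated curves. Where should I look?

Look at how the new loader handles frame tilt. The monkey can't have changed his January data, and the rig plots say his bias is still there.

Most likely the two tilts are being mixed, through a dropped sign, remapped condition codes or a missing field filled with a default. Next, labels may be misaligned with responses, through an indexing error or aborted trials being removed from only one array. Less likely, angles now arrive in radians, which would turn 3 degrees into about 0.05.

Run that January session through both loaders and compare trial ID, frame angle, rod angle and choice, row by row. Different frame values or counts per condition mean the mapping needs fixing. Columns that slip out of register need joining by trial ID before filtering. Angles about 57 times too small need converting. If everything matches, check data types and whatever else came in with the merge, especially whether opposite biases are now averaged without flipping one sign.

Use the old loader meanwhile, and regenerate everything processed since Tuesday, including cached results. Keep that January session as an automatic test that must return about 3 degrees.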